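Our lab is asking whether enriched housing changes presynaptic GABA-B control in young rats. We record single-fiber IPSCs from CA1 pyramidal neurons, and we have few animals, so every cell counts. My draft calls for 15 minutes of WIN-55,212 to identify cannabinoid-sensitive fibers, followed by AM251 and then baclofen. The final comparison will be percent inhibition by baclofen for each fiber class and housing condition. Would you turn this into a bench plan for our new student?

I would cut WIN to 2 minutes and remove AM251. After 15 minutes, this lipophilic agonist is hard to clear, and your antagonist would mean that every baclofen value was measured with CB1 receptors occupied. You can recognize a sensitive fiber before suppression is complete, and with rapid solution exchange, washing alone can then restore it.

Have the student submerge 300 µm slices at about 32 °C under a flow of 10-12 ml/min, with AMPA and NMDA receptors blocked. Treat that flow rate as part of the recipe. They should deliver just-suprathreshold stimuli at 10-second intervals and gather 5 minutes of control responses.

Next comes a single 2-minute pulse of 1 µM WIN, with no waiting for the response to level off. Sensitive fibers retain very roughly 60% of their amplitude. Individual sweeps are noisy, so pool those spanning the dip, keep the failures, and compare against control periods of identical duration. The dip is only a label and should not be used to compare maximal CB1 effects between housing groups.

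Allow about 5 minutes of WIN-free perfusion. The mean must be steady and back inside the control range before anything else is added. Failing that, extend the wash or drop the cell.

Now give 5 minutes of 10 µM baclofen, quantifying minutes 3-5. With potassium in the pipette and the cell at −65 mV, an outward shift of around 90 pA verifies delivery. Switch to 5 µM CGP55845 and look for recovery as a check on rundown. Finish with 10 µM arecaidine but-2-ynyl ester tosylate, which activates M2 receptors and cuts putative parvalbumin inputs by about half.

WIN washout has had little testing, so establish it in spare slices first. Your fallbacks are giving WIN last or screening with depolarization-induced suppression of inhibition. Also reserve some cells for baclofen before WIN, since traces of agonist could outlast functional recovery.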